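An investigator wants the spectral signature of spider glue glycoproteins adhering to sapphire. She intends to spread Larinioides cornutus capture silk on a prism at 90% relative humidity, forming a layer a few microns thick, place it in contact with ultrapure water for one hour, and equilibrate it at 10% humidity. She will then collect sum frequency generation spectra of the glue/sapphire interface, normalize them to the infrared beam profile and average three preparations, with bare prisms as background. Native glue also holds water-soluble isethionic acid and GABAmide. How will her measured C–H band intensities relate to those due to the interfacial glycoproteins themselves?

Let's follow the material from the web to the detector. We start by spreading glycoproteins, small solutes and supporting fibres onto sapphire. The fibres are sheathed in glue, so it is mainly glue that makes contact. Isethionic acid and GABAmide both carry CH2 groups, so either could contribute to our bands if it stayed there.

Next we add water. Could those compounds remain trapped? They are small and very soluble, and the glue swells into an open, hydrated network. Even if we take a slow diffusion coefficient, roughly 10⁻¹² m²/s, crossing five microns takes about 25 seconds. We allow an hour, with a water volume that dwarfs the film. To matter, residues would have to hold an appreciable, ordered share of the interface against both dilution and a protein attached at many points. That is unlikely, provided we drain the wash rather than let it dry on the prism. The adherent glycoprotein stays behind.

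Water would also leave any traces of lipid, and ordered alkyl chains can give strong signals. They would need to occupy the buried contact, though, and nothing here suggests that they displace the abundant adhesive protein. Sharp, dominant alkyl bands without accompanying protein features would be our reason to investigate.

Then we dry the film and probe through the prism. The disordered bulk contributes little, so the signal comes mainly from oriented groups at the contact. Normalizing removes the infrared beam's spectral shape, and bare prisms reveal background contamination.

So we expect her C–H intensities to represent the interfacial glycoproteins reasonably well, with no substantial inflation from isethionic acid or GABAmide. She can proceed as planned, describing the result as the signature of washed glue at 10% humidity. As always with this technique, the intensities reflect orientation as well as number, so they are not a direct measure of protein amount.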